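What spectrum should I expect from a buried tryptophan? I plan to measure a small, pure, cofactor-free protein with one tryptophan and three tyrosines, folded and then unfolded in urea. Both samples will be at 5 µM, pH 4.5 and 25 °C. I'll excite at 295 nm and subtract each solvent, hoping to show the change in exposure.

Best answer: You're reading one residue in a molecule with other potential emitters, so first ask whether they can contribute. Overlapping bands merge, and the combined peak then misrepresents the residue you care about.

For tyrosine to interfere appreciably at 295 nm, it must be ionized. That can happen near pH 8 in some proteins, where tyrosinate's 340-345 nm emission could pass for partly exposed tryptophan. There you would test a tryptophan-free variant, turning to 7-azatryptophan at 310 nm if it emitted.

You are at pH 4.5, though. Even an unusually low pKa of 7 leaves only about 0.3% ionized, so your excitation selects tryptophan as intended. Expect a peak around 330 nm or below if it is buried, moving to about 350 nm on unfolding. Subtract your solvent blanks and interpret the shift in the ordinary way.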